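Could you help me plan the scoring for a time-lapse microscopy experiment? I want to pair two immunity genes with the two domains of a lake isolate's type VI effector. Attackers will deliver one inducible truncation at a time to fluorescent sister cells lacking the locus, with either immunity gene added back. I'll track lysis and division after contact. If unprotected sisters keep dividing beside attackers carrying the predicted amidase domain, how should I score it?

Score it as unresolved. In Aeromonas competitions, a functional domain can spare unprotected kin, so check for that in your isolate.

Confirm secretion, then express the amidase in another species' periplasm, alongside a secretion-domain control. If it is harmless, check expression and leave the score open.

If it is toxic, film that species carrying neither, either or both immunity genes. Use stronger induction and an attacker deleted for its other antibacterial effectors, which would mask the amidase. Verify that killing now requires your effector, and assign whichever gene alone protects against the truncation.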